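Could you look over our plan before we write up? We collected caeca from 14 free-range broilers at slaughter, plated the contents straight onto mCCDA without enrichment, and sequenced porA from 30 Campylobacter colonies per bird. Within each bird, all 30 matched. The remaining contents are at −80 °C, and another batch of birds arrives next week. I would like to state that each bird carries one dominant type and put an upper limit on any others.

Deep-sequence porA from the caecal contents and from whole-plate sweeps before claiming either. Your limit would be 1 − 0.05^(1/30), about 10%, but it covers only pickable colonies. Picks often miss a co-dominant type growing on the same plate, and can all belong to a type making up only a fifth of direct reads. Extra picks keep that bias.

1. Use your frozen contents now. Next week, mix each sample, freeze half and plate half. After picking, harvest everything, including confluent growth.
2. Extract DNA from both, bead beating the contents, and dilute tenfold initially to relieve inhibition.
3. Amplify the short variable region in triplicate with a high-fidelity polymerase, alongside blanks.
4. Infer exact variants, allowing length differences. Discard chimeras, sequences with stop codons and variants with ten or fewer reads overall.
5. Confirm that rarefaction curves plateau, then equalise depth.

Take abundance from direct reads and culturability from sweeps. The evidence is limited and PCR can skew proportions, so include a known mixture. Meanwhile, write: "One type was detected among 30 colonies; other types, even abundant ones, cannot be excluded."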